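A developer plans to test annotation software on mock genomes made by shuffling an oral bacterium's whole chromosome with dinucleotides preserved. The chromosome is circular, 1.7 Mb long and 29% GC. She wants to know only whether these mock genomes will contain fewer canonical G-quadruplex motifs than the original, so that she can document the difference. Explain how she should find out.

A good answer notices that original and copy may differ in uniformity as well as in the pattern counted. A background difference that raises a score misleads us when we attribute the gap to something more specific. Low-GC genomes often have G-rich patches of a kilobase or more, which whole-chromosome shuffling removes along with their chance motifs. A claim of enrichment beyond composition would therefore need local shuffling.

The developer, however, asks only whether her mock genomes lose motifs. Patches may well cause a loss, but it is a real loss whatever its origin.

She should use the ordinary whole-chromosome shuffle, since that is the product being assessed. She should generate about 1,000 mock genomes, count motifs identically on both strands, and document the original count, the mock average and the fraction of mocks that fall short.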